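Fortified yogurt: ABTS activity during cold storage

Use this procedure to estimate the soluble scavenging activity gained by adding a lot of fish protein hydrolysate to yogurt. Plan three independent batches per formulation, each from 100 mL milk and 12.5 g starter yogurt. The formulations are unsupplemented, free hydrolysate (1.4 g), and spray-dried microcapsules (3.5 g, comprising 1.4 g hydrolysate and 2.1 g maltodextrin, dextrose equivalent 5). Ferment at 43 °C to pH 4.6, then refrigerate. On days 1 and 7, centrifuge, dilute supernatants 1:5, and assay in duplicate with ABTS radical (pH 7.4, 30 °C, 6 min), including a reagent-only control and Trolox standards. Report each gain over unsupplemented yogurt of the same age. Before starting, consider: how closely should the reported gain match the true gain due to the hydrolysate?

The microcapsules bring in 2.1 g of maltodextrin, and there is no maltodextrin-only yogurt, so any scavenging by the carrier will be credited to the hydrolysate. To matter, it would have to reduce ABTS radical at a rate approaching that of the peptides.

At dextrose equivalent 5, the carrier has the reducing ends of roughly 0.1 g of glucose, in a yogurt already containing several grams of lactose. Such sugars barely react with ABTS radical in six minutes at pH 7.4 and 30 °C, since their familiar reducing behaviour needs heat and alkali. By contrast, 1.4 g of hydrolysate supplies tyrosine, tryptophan and cysteine residues that react readily. Yogurt cultures also have ample lactose and make little use of long dextrins, and every batch is stopped at the same pH. The carrier's contribution is negligible, and an extra control is unnecessary.

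The powders add only about 1% and 3% to batch mass, so dilution is slight. Maltodextrin dissolves in milk, releasing the same peptide dose as the free form. Activity from milk and ordinary fermentation, including its drift during storage, is removed by subtracting unsupplemented yogurt of the same age.

The reported gain should therefore closely match the true soluble gain due to the hydrolysate in both formulations, within ordinary batch and assay variation. Correct for the 1:5 dilution and report Trolox equivalents per mL of supernatant, as the mean and standard deviation of three batches for each day.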